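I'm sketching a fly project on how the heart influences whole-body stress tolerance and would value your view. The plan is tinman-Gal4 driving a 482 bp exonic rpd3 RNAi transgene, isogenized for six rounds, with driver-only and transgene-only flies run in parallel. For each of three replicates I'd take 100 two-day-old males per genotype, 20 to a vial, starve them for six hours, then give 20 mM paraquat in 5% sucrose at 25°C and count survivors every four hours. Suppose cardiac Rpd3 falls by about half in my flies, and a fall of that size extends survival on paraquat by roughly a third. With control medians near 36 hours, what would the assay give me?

Gal4 drives the RNAi transgene in tinman-expressing cells, where Dicer cuts the double-stranded RNA into pieces of about 21 nucleotides that guide destruction of rpd3 mRNA. Paraquat then kills by generating superoxide, so better tolerance shifts the survival curve later.

Could some of those pieces silence another gene? They could, but to change your result that gene would need a good sequence match, expression in the same cells and a sizeable effect of its own on paraquat survival. Nothing here points to that combination, and you're already supposing that the fall in Rpd3 is enough to give the benefit. Isogenizing and running both parental controls cover the likelier influences of background and insertion site.

I'd therefore expect a knockdown median near 48 hours, against about 36 for both controls. That 12-hour gap spans three counting intervals, and with 300 males per genotype it should stand well clear of ordinary vial-to-vial scatter. You should see a clearly right-shifted curve in each replicate and a convincing log-rank difference from each control.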